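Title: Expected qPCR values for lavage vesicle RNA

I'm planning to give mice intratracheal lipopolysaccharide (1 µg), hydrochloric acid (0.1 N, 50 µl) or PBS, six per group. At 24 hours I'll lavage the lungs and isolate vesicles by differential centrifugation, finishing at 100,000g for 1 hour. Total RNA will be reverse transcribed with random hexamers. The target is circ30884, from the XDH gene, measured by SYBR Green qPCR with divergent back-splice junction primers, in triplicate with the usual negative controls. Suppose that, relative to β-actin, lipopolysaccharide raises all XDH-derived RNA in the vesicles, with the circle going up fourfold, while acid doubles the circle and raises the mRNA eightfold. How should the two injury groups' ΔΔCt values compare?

I start by following one circle. It leaves a lung cell inside a vesicle, sheltered from airway nucleases, and stays enclosed through lavage and several hours of cold centrifugation. Having no free ends, it also resists exonucleases, so I expect it to reach extraction intact. Random hexamers can prime on it without a poly(A) tail, giving cDNA that spans the back-splice junction.

Its linear XDH relatives make the same journey and share its exon sequence, so I wonder whether they could be counted as circles, especially after acid. On linear cDNA, however, the divergent primers point away from each other and cannot amplify exponentially. Only the back-splice puts them face to face. Mispriming or template switching could give a little false product, but how much would matter? If lipopolysaccharide raises both forms about fourfold, linear RNA would have to supply roughly a third of the control signal for acid to draw level, since two-thirds doubled plus one-third raised eightfold makes four. That is far beyond the trace I would expect from properly designed junction primers, and a melt curve and sequencing of the product would expose ordinary mispriming.

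During reverse transcription, the enzyme might also travel around the circle more than once, copying the junction repeatedly. That could inflate absolute abundance, but the same circle meets the same enzyme in every group, so the factor should cancel. The stated changes are already relative to β-actin, so I need no further correction for the reference.

I therefore expect the measurement to follow the circle. With PBS as calibrator and near-perfect amplification efficiency, ΔΔCt should be about −2 for lipopolysaccharide and −1 for acid. The lipopolysaccharide value is about one cycle lower, meaning twice as much normalised circ30884. Acid's eightfold mRNA rise would give about −3 only in a separate assay for the linear transcript.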